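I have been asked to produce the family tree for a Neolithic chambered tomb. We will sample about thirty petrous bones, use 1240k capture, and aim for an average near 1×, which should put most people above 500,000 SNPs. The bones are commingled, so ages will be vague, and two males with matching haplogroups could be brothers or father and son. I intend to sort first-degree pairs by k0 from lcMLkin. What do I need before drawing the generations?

I need to see where along the chromosomes my supposed brothers share DNA. At this coverage, lcMLkin can leave the odd parent–child pair among the siblings, with ample SNPs and everything else correctly placed. If genotype errors are imitating unshared DNA, that would explain it, but my check is the same regardless.

I'll run GLIMPSE separately on everyone reaching 500,000 SNPs, then ancIBD on all pairs, and plot how many segments exceed 12 cM against their combined length. Father and son should share nearly every autosome end to end. Brothers should share about three quarters of the total, in more fragments.

Doubtful pairs get BREADR mismatch plots in 1 Mb windows, smoothed as needed, beside secure pairs of similar coverage. Brothers should wander, while father and son stay level. Poorer samples get only this plot, and I may not be able to read much from theirs.

Should both checks oppose k0, I'll pencil in their version and test it against sex, age, haplogroups and everyone else's relatedness. I'll ink the links that fit and label the remainder simply as first-degree.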